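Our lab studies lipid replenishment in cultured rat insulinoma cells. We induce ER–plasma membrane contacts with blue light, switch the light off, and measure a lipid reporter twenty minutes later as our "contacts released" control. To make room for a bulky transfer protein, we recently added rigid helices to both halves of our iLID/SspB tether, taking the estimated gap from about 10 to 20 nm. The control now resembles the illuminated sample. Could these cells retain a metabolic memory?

First find out whether the contacts are still there. Longer rigid spacers produce contacts that appear faster, become larger, disperse more slowly and plateau further above their starting level. Although lower effective concentration might seem to promise easier release, your redesign probably made the control less complete.

Run the old and new tethers side by side with equal expression and light. Segment the plasma membrane partner and track contact area fraction at a non-activating wavelength, continuing well past twenty minutes. Fit A(t) = P + (A_peak − P)exp(−k_off·t) with an adjustable plateau P. Obtain the half-time from ln2/k_off and the residual from (P − A₀)/(A_peak − A₀), where A₀ is the value before illumination. The size of the effect in your cells needs measuring.

Collect the released control only once area has returned to A₀. If it stays high throughout the recording, try an intermediate spacer and verify that your transfer protein still enters. Memory becomes a reasonable interpretation if the lipid change outlasts the contacts.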